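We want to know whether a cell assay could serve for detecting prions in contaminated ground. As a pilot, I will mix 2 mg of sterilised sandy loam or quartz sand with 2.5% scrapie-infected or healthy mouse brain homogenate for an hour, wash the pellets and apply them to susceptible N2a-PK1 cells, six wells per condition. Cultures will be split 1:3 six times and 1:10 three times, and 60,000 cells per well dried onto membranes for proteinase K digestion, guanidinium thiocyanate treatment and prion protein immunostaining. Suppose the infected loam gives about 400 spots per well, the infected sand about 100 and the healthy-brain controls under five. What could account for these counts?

A spot marks protease-resistant, immunoreactive material, which need not be newly made. Minerals could retain antibody, catalyse colour development or shield normal prion protein from proteinase K, and soil iron could colour with thiocyanate. However, the healthy-brain controls undergo the same treatments, limiting these effects to about five spots.

Those controls do not cover original scrapie protein carried through on particles. The splits dilute it about 730,000-fold, leaving roughly 3 ng of the 2 mg if transfer is proportional. That could still include hundreds of clay particles, but only part of the culture is plated, and each speck would need to stain like an infected cell. Coarse grains tend to be left behind. Carryover is therefore unlikely to explain 400 spots, and a parallel prion-resistant cell line would check it.

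Washing and particle contact could shape the difference between materials. Loam offers far more binding surface and fine particles that cells can ingest, whereas sand retains less inoculum and may abrade the monolayer.

The likeliest explanation is that particle-bound prions infected the cells and propagated, with loam retaining or delivering more infectivity. This supports the pilot, although fourfold more spots need not mean fourfold more infectivity without a dilution curve.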